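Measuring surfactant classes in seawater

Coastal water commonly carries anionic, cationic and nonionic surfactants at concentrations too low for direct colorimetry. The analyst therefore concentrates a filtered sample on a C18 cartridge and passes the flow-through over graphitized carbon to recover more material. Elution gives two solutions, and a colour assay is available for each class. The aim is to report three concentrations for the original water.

The two solutions should be assayed separately. Recovered anionics lie mostly in the C18 extract and cationics mostly in the carbon extract, with nonionics in both. Pooling sacrifices this protection, since excess anionics can render cationics undetectable, and cationics make nonionics read too high.

Each eluate is dried and redissolved in a known volume of water. Since the classes overlap, each extract receives all three assays. The concentration of a class is then (C₁V₁ + C₂V₂)/V_sample, where C and V are each extract's blank-corrected concentration and volume. Only the numbers are combined.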